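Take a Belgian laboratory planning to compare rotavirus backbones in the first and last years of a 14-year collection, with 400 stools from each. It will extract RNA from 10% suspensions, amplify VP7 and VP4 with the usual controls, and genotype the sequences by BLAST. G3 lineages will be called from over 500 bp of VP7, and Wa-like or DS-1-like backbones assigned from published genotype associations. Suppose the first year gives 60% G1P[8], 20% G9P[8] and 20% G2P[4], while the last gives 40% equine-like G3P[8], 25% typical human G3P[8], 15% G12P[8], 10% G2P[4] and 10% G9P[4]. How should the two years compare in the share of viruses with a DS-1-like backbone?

Rotavirus has eleven genome segments, and the nine that do not encode VP7 or VP4 tend to travel together, so we can usually infer the backbone from the outer capsid genotypes. G1P[8], G9P[8], G12P[8] and typical human G3P[8] are normally Wa-like, whereas G2P[4], G9P[4] and equine-like G3P[8] are normally DS-1-like. The two kinds of G3P[8] must therefore be separated, and 500 bp of VP7 is ample for lineages this divergent.

In the first year we count only G2P[4], giving 20%, or 80 of 400 stools. In the last we add 40% equine-like G3P[8], 10% G2P[4] and 10% G9P[4], giving 60%, or 240 of 400. We would miss occasional reassortants, such as DS-1-like G1P[8], but about 160 samples would have to be misassigned in the same direction to erase the gap. Sampling uncertainty on the difference is only roughly six percentage points either way.

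We should therefore find that the inferred DS-1-like share has tripled, from 20% to 60%, mostly because of equine-like G3P[8].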